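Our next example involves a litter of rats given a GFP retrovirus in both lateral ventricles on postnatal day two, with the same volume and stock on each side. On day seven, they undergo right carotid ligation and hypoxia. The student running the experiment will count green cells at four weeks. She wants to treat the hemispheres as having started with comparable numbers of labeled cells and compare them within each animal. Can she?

She can. You would worry about unequal starting numbers if the virus went in shortly after the insult, when the dividing progenitors it infects are depleted on one side. But look at her dates. She labeled five days before the injury, when both hemispheres were healthy and offered comparable targets. The injury cannot have changed who was infected. So she should count matched sections, run her paired comparison and include the usual shams. No allowance for missing founders is needed, and a consistent difference reflects what happened after labeling.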